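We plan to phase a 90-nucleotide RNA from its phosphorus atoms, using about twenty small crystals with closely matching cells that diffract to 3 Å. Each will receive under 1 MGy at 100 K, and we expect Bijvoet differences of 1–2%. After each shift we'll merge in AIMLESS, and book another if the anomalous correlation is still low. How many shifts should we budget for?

Radiation damage is the usual fear, but your dose is modest for cryocooled crystals. I'm more concerned that your stopping rule depends on a tiny difference between large measurements, pooled from many samples. Repetition shrinks random noise, but systematic errors left in putting those samples on one scale need not average away.

Here the difference is between Friedel mates, and AIMLESS sets the scale. In weak multi-crystal sulfur SAD, its merge can show almost no signal from data that are solvable when merged differently, probably because of such errors. For phosphorus this is only a suspicion, but you could keep booking shifts to collect what you already have.

Budget one shift with a second in reserve, and let a comparison of merges decide. Give all the consistently indexed, unmerged data to phenix.scale_and_merge, with Friedel mates separate, for local scaling and weighting that preserves anomalous differences. Compare its half-set anomalous correlation and SHELXD results with those from AIMLESS. If merging is the limit, both should improve. Use the reserve shift only if the signal stays weak, and spend it on long, low-dose sweeps from your best crystals.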